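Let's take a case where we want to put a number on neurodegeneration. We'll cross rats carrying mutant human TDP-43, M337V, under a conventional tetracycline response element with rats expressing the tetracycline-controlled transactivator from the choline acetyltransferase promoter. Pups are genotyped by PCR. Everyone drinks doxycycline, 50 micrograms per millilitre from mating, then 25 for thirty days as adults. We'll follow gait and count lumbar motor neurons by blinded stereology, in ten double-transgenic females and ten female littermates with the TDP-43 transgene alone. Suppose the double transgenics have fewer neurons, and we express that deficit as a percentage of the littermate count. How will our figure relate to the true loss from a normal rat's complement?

The obvious reading is that our littermates stand in for normal rats. They have no transactivator, so their transgene should be essentially silent, and our percentage should approximate the true loss.

We might hesitate because a conventional tetracycline response element can allow a little transcription on its own, and doxycycline, which acts on the transactivator, would not prevent that. If this leak killed motor neurons in our controls, we would be measuring against a depleted baseline and would understate the loss.

For that to matter, though, the leak would have to kill a substantial share of the neurons. Basal expression is usually a small fraction of induced expression, and TDP-43 toxicity depends strongly on dose, so trace protein is unlikely to do so. We can also try some illustrative numbers. If a normal rat has 100 neurons for every 60 in a double transgenic, the true loss is 40%. Even if leak reduced our controls to 97, we would calculate 38%, a shift smaller than the sampling error we would expect with ten rats per group. Meanwhile, our controls match for sex, background, transgene insertion and doxycycline exposure.

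The obvious reading holds. Our percentage should be a fair estimate of the loss from a normal complement under this dosing schedule, within ordinary animal and counting variation.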